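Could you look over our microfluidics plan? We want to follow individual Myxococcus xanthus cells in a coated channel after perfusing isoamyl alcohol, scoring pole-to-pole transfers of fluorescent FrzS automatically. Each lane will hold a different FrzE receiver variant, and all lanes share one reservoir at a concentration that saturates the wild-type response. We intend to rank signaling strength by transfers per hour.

Perfuse a range of concentrations, from zero to saturation, before ranking anything. The receiver is a brake, and variants lacking it can switch faster than wild type at low doses yet nearly stop at high ones, probably from excess signal. Your strongest signalers could therefore rank last. Include wild-type and kinase-null lanes, and space doses closely around half the saturating concentration. For any variant that goes quiet, delete the amplifier FrzZ and repeat the high dose. Restored transfers point to too much signal, whereas too little predicts no recovery.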